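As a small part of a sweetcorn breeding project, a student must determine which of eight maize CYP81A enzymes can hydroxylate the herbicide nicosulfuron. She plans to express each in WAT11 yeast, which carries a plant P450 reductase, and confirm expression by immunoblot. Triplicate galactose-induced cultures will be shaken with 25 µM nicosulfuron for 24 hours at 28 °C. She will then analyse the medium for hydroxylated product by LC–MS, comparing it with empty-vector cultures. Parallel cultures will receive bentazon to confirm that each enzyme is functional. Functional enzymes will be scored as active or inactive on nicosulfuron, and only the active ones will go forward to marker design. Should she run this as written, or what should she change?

Product will appear in the medium only if the herbicide survives incubation, enters the yeast, meets a working enzyme and leaves again after hydroxylation. A negative result identifies an inactive enzyme only when the other steps are secure.

Several are well covered. WAT11 supplies the reductase, the immunoblot establishes expression, and empty-vector cultures reveal products made by yeast alone. Nicosulfuron targets acetolactate synthase, which yeast also possesses, but any growth inhibition is unlikely to abolish turnover in cells already induced. Sulfonylureas hydrolyse as medium acidifies, although partial loss over 24 hours would mainly reduce sensitivity. A positive result should therefore be credible.

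The weakness lies in treating the bentazon and nicosulfuron cultures as equivalent. They contain the same enzyme, but need not deliver similar amounts of substrate to it. Bentazon is a small weak acid whose neutral form crosses membranes readily. Nicosulfuron is larger and considerably more polar, and may enter poorly or be pumped out. Acidic medium favours its neutral form, but does not guarantee a useful internal concentration from a 25 µM dose. A capable enzyme could thus pass the blot, hydroxylate bentazon and still yield no detectable nicosulfuron product. The empty vector would be equally blank, so no planned control would expose the error.

Even one strong positive would not clear the weaker enzymes, and false negatives would be dropped permanently from marker design. Microsomes from the same strains remove the uptake barrier and allow a short incubation near neutral pH, where nicosulfuron is more stable.

She should change the assay and score nicosulfuron hydroxylation in buffered WAT11 microsomes supplied with NADPH, keeping the bentazon and empty-vector comparisons. She should include CYP81A9 from a tolerant line, the Nsf1 product, as a positive control before calling any enzyme inactive. Poor uptake into intact yeast is an unproven risk, but plausible enough to make whole-cell negatives unsafe grounds for discarding candidates.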